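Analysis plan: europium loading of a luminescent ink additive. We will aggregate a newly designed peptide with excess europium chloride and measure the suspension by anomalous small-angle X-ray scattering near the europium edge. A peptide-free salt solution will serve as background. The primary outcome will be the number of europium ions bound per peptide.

We will model each sphere as peptide–europium complex, separate europium chloride and water, taking the outcome from the complex only. For one peptide in excess terbium chloride, homogeneous spheres overcount about tenfold despite background subtraction.

Because this correction isn't established for our material, we will split one preparation between scattering and a briefly washed pellet, measuring the pellet's europium by optical emission spectroscopy and its peptide by ultraviolet absorbance. If a homogeneous fit matches the pellet's ratio, that simpler model will suffice. If it comes out much higher, we will retain the three-component analysis.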